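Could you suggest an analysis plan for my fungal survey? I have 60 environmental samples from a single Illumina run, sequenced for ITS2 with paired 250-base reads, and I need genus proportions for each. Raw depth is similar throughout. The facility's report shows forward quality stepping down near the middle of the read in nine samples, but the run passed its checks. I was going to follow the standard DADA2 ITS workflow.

The telling detail is that only nine samples show the drop, although all shared a run. They may be rich in a fungus whose reads lose quality at that position. The standard workflow would reject those pairs or fail to join them, and you could end up describing only the minor residents.

Once primers and read-through are gone, put all 60 libraries through Trimmomatic in paired mode using SLIDINGWINDOW:5:20. This shortens each read according to its own quality. Include the normal-looking libraries, because a rare affected taxon may not show in a plot.

Give the intact pairs to filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Train the error model on that output, then denoise and merge.

Run your original plan alongside. If my suspicion is right, trimming will raise the merged fraction in those nine, with the extra reads concentrated in particular genera. Should long amplicons vanish instead, soften the trimming or concatenate the mates. Nobody yet knows how widespread this behavior is, so confirm any recovered genus with cultures or a mock community.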